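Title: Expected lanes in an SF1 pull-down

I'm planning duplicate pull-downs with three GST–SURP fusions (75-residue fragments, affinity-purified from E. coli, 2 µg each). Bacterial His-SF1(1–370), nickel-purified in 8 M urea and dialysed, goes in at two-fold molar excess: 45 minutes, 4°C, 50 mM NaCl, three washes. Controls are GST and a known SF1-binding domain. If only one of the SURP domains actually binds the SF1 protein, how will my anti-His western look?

I'll start with amounts. Each fusion is about 35 kDa, so 2 µg is roughly 60 pmol, and a two-fold excess of SF1 is about 5 µg. Retaining even 1% gives around 50 ng, which anti-His should readily detect.

Could bacterial RNA bridge the proteins? SF1 does bind RNA, and 50 mM salt is permissive. However, purification in 8 M urea should strip most RNA from it, and bridging would also require the short SURP fragment to hold RNA through three washes. I think that is unlikely to create a strong, selective band, though nuclease treatment would confirm it.

I also wonder whether dialysis leaves SF1 misfolded or sticky. Serious aggregation would put signal in the GST lane, while the known binder checks that the preparation can bind, so the controls cover this reasonably well.

I therefore expect a clear His-SF1 band at roughly 45 kDa with the one binding SURP fusion and with the positive control, matching an input lane if you run one. GST and the other two SURP lanes should be blank or faint. The two positive bands needn't be equally strong. The GST baits themselves should be invisible to anti-His, so Ponceau staining will show whether they were equally loaded.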